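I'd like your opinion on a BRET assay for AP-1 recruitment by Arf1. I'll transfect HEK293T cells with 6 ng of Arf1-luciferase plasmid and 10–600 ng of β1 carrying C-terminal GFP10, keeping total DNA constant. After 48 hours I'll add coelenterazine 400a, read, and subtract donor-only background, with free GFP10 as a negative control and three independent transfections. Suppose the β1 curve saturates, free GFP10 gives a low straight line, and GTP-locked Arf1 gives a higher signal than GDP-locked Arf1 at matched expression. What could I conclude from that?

The first thing I notice is that your negative control is soluble, whereas active Arf1 sits on Golgi and endosomal membranes. Proteins crowded onto one membrane can give bystander BRET without touching, and free GFP10 won't mimic that. So could the GTP-locked signal simply reflect donor and acceptor sharing a surface?

For that to mislead you, β1 would have to be concentrated on those membranes independently of Arf1. But AP-1 is a cytosolic adaptor whose arrival there depends largely on Arf1-GTP. Any bystander contribution would therefore come mostly from AP-1 that had been recruited, which is the event you want to measure. It would matter if you were trying to map a direct contact, but it doesn't undermine a recruitment assay.

The rest fits together well. With a small, fixed amount of donor plasmid, a plateau is what I'd expect as the available Arf1 becomes paired with tagged adaptor. Random collisions give a roughly linear rise, which is what your free GFP10 shows. The mutants then supply the strongest evidence, because the tags are the same and expression is matched, yet the signal follows the nucleotide state in the expected direction.

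I'd plot net BRET against the measured ratio of GFP10 fluorescence to luminescence, fit each transfection separately, and report BRETmax and BRET50 with their spread across the three. BRET50 is a relative measure of association in cells, while the plateau also depends on the distance and orientation between the tags.

With those results, you could conclude that Arf1 associates specifically and saturably with the AP-1 β1 subunit in living cells, and that the association is favoured by the GTP-bound state. That supports activation-dependent recruitment of AP-1 by Arf1, and gives you a usable assay for it.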